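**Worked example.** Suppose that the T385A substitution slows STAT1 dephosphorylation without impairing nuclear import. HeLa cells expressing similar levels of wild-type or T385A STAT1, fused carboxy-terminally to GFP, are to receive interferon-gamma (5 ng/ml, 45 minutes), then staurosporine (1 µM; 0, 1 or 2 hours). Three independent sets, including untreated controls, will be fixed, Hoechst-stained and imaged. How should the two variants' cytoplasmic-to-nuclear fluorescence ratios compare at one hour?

Let's follow STAT1 around its cycle. Interferon-gamma drives tyrosine phosphorylation, the dimers enter the nucleus, and they must be dephosphorylated before they can leave. Since import is intact, we expect both variants to be mainly nuclear after 45 minutes. Staurosporine then blocks the kinases, so exported STAT1 cannot be reactivated, and we watch the nuclear pool drain at a rate set by dephosphorylation and export.

We should ask whether GFP could distort that, since a bulky tag can slow STAT1's movement across the nuclear envelope. Both proteins carry the same tag in the same place, though, and residue 385 lies in the DNA-binding domain, well away in sequence from the fusion. To create a false difference, the tag would have to act selectively on one variant, and we have no reason to expect that. To hide the real difference, it would have to slow export so much that wild type barely left within an hour. Carboxy-terminal STAT1-GFP fusions activate and recycle well enough that a modest shared delay is much more likely.

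We might also worry that 1 µM staurosporine shrinks HeLa cells and starts apoptosis, making the cytoplasm harder to measure. That affects both variants, and loss of nuclear integrity generally takes longer than an hour. Hoechst lets us exclude condensed or fragmented nuclei, chiefly at two hours.

So at one hour we expect T385A to have the lower cytoplasmic-to-nuclear ratio. Wild type should have moved substantially back towards its untreated, whole-cell distribution, while the mutant remains phosphorylated and concentrated in the nucleus. Both ratios should start low, with the mutant's perhaps already slightly lower, and the gap may narrow by two hours as the mutant catches up.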